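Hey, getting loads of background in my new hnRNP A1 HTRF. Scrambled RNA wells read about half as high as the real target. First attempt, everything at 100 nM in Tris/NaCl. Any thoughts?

Most likely it's nonspecific binding, since hnRNP A1 is sticky and 100 nM is high. Run protein-free wells first: if they're high too, suspect excess labeled reagents. Then try these in order:

1. Cross-titrate protein and RNA from 1 to 30 nM, with donor around 1 to 2 nM and streptavidin scaled to the biotin. Pick the best target-to-scramble ratio.
2. Add 0.01% Tween-20 and 0.1% nuclease-free BSA, use 150 mM NaCl, and titrate tRNA from 1 to 100 µg/mL to soak up weak binding.
3. Check your scramble for AG-containing motifs or G runs, since shuffling easily recreates binding sites. If it has them, use a target with its AGs mutated instead.

Once it's working, unlabeled target should compete at much lower concentrations than unlabeled control. If background stays high and competition is poor, try Cy5-RNA and an anti-tag donor in place of any biotin-streptavidin detection, which can give nonspecific peptide-RNA signal, though that may not apply to hnRNP A1.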